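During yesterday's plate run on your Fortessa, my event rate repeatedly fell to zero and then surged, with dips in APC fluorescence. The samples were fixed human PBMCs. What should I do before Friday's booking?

This sounds most like an intermittent clog or air entering the sample line. Either disturbs the flow and shifts the timing between lasers, so APC signal drops. Tell the core staff today so they can check the plate sampler and run QC before Friday.

Plot scatter and one channel from each laser against time in yesterday's files, then run beads in both tube and plate mode:

- If beads are steady in both, suspect clumps. Filter samples through 35 to 40 µm mesh just before loading, and dilute to 1 to 2 million cells/ml in buffer with 2 mM EDTA.
- If gaps cluster near the ends of wells, suspect aspirated air. Leave about 50 µl beyond the acquisition volume, and mix with no more than half the well volume.
- If only plate mode stutters, ask staff to clean and prime the sampler and inspect its probe, syringes and fittings.
- If both stutter, have them check for a blockage, air in the sheath filter or a leaking tank seal.

On Friday, start at 0.5 to 1 µl/second with a spare well, and bring tubes as a fallback. Yesterday's data may be usable if you gate on stable stretches of time, but don't trust absolute counts from affected wells.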